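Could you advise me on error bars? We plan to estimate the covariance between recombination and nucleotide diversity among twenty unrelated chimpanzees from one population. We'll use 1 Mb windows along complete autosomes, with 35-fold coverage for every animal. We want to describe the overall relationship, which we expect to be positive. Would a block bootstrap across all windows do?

Missed heterozygotes are the usual worry, but your coverage is ample.

Combining chromosome ends with interiors did make me pause, since parts with opposing trends can mask each other. For divergence between ape species, fast-evolving ends can conceal an interior covariance that becomes increasingly negative with split time. Reports conflict, so check that if you ever compare species.

That reversal, though, depends on substitution differences accumulating after a split. You are measuring diversity within one population, where linked selection gives the familiar positive relationship with recombination.

Go ahead with all your windows. Choose contiguous blocks long enough to span the correlation between neighbours, keep each window's diversity and recombination values together, and report the covariance with its bootstrap interval.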